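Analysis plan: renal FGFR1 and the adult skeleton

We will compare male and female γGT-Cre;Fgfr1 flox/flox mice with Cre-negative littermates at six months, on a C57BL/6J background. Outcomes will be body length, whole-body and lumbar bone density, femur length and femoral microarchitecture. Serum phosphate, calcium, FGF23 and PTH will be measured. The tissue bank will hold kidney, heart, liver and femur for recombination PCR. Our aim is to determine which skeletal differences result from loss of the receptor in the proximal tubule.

The femur is the only bone in the tissue bank, yet three of the outcomes involve the spine. With this driver and gene, long bone tests negative while spine yields an excision signal. That signal has very little evidence behind it, but the phenotype is well defined: the mice are small, curly tails are usual, and somewhat fewer than half have vertebral defects such as wedging or fusion. The original panel would invite us to assign all of this to the kidney, so we will extend it.

Recombination. Kidney, spine and femur will be assayed separately in several Cre-positive flox/+ mice and in Cre-negative controls. This genotype avoids mistaking an inherited excised allele, present throughout the body, for new recombination.

Morphology. Every mouse will have its tail inspected and its spine radiographed, as a subsample could miss affected animals. We will add a Cre-only group and report malformation frequency for each genotype. We will not assume a cause, since deletion in cells governing spinal development, tubular dysfunction and the transgene itself all remain possible.

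Reporting. Femoral outcomes will be presented apart from lumbar and whole-body outcomes, together with the mineral and hormone data. A negative femoral PCR will not be taken to mean a normal femur, because these knockouts have less trabecular bone there for unknown reasons. No numerical adjustment for deformity will be applied, as the size of any distortion is not established.

Interpretation. Negative and normally formed spines will reduce concern without ruling out rare recombined cells. Should spinal sampling fail, we will list the tissues assayed and state that deletion in spine is not excluded. Either a spinal signal or malformation will lead us to classify lumbar density, whole-body density and body length as potentially confounded. In that event we will first try an independent proximal tubule driver that tests negative in spine, and will defer a renal attribution unless the skeletal change persists with a comparable renal defect.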